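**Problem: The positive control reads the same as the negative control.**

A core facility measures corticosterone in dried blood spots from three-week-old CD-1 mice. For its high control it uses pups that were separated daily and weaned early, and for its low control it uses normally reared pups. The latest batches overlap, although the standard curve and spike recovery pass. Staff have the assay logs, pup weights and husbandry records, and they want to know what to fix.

Such overlap can arise when early-weaned pups receive moistened chow in place of recovery gel. Low-protein, vitamin-free gel alone lowers weight and raises corticosterone, perhaps through malnutrition, while chow can leave both near normal. Repeating the assay will not restore a missing rise. Compare food records, composition sheets and weights across batches, including any supplementary chow. The evidence comes from C57BL/6J mice, so confirm the pattern in your own records. If the diet changed, use another high control, or restore the gel with approved growth endpoints and label those samples as separation plus nutritional stress.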